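Can a result repeat perfectly and still be wrong? Fly anatomists label neurons with genetic driver lines, and a line can show stunted branches in brain after brain, although other lines show the same cell types at full length. Possibly the label's own machinery is toxic.

Or think of physiologists counting connections in rat hippocampal slices. Their electrodes can give beautiful recordings yet reveal far fewer connections than optical methods, possibly because escaping pipette solution silences synapses. In both examples, each repeat brings the suspected disturbance along with it.

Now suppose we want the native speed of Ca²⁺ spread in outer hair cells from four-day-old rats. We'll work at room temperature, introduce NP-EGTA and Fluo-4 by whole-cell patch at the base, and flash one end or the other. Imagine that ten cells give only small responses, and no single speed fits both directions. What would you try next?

Ten more cells? They would all share a tool that reaches into the process we're timing, and its effect won't average out, any more than the driver's does. As in the slices, look at what comes out of the pipette. Ours delivers a Ca²⁺ chelator, endlessly, and probably mops up the signal as it nears the base. Spread that way can be three times slower than in intact cells, and we might announce a preferred direction that we had largely made ourselves.

What we should try is cells with no pipette attached. Give the explant both compounds as membrane-permeant AM esters, 20 µM each, in DMEM with 250 µM sulfinpyrazone to keep the dye in. Allow 40 minutes at 37°C, rinse three times in L-15, and flash the intact cells immediately. We won't know the internal concentrations, so we'll compare directions using similarly sized responses from the same batch.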